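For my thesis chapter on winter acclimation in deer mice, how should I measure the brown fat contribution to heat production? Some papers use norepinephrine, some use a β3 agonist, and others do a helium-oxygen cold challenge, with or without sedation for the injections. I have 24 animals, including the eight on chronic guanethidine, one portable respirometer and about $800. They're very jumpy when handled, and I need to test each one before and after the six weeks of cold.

I'd use the β3 agonist CL-316,243 without sedation. Its effect outlasts handling stress, whereas sedatives can suppress thermogenesis. They also depress circulation and breathing, which guanethidine animals may compensate for poorly, mimicking a brown fat defect. Norepinephrine is traditional, but guanethidine causes supersensitivity to it, including dangerous pressor responses. Helium-oxygen includes shivering, so choose it only for total capacity.

At 30°C and about 500 ml/min, record 90 minutes of acclimation, then inject saline to measure the handling response. Once the baseline settles, inject 1 mg/kg subcutaneously and record for 90 minutes. Compare the highest quiet five-minute rise in oxygen consumption before and after cold acclimation, as an index of brown fat capacity. Pilot the dose first, since it comes from laboratory mice. Before attributing a guanethidine deficit to brown fat, check fresh cells' respiration if you can borrow equipment.

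A 10 mg vial should cover everything within budget. Test two animals daily, stagger cold entry to match, and keep guanethidine timing constant. Transfer them in a tube and inject through a mesh bag.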